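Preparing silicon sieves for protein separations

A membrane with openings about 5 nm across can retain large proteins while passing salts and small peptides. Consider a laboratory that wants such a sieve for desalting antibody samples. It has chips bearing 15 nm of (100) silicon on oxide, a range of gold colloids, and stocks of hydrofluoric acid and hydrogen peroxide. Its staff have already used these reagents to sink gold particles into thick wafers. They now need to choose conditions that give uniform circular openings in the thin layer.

The most consequential choice is the oxidant concentration. Experience with thick wafers suggests that pores run straight whenever ρ = [HF]/([HF] + [H2O2]) exceeds 0.7, yet a thin film can fail even at 0.985. Near 0.15 M peroxide, large gold particles move within the plane of the film. The probable explanation is that the oxide bars their descent while the oxidant keeps them cutting. Their paths become slits, below 10 nm in width and sometimes micrometers in length, so the sieve loses its defined geometry. Circular openings require nearly tenfold less peroxide, with the acid still concentrated.

Begin by freshly mixing 160 volumes of water, 320 of 49% HF and one of 30% H2O2. This gives nominally 19 M HF and 20 mM peroxide. Intermediate levels of 40–80 mM are not dependable.

Next, compare particle diameter d with silicon thickness t. When d/t is below about 0.8, particles pass through and leave holes near 1.1d. Between 0.8 and 1.1, pore size limits itself, although gold may remain lodged. Beyond 1.1, particles come away in the low-peroxide bath and leave 4–5 nm pores. Gold of 200 nm is convenient because dark-field microscopy can count it before etching.

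Shield any bare backside oxide, then etch a test chip for roughly 60 seconds. Concentrated HF can kill through a small area of skin, so observe every HF precaution and use only 10–20 µL per small chip.

Examine SEM fields several micrometers wide before increasing magnification. Wherever slits occur, repeat with half the peroxide and the same HF. Each round through-pore leaves a circular cavity in the oxide, commonly 200–300 nm across and visible by differential interference contrast. Judge roundness and pore number from these cavities, since stray surface tracks also appear on good chips. Obtain diameters by TEM.

These conditions rest on limited, qualitative evidence. Weaker HF, different doping or another catalyst calls for new test chips. The procedure suits films of 12–18 nm, whereas 5 nm films tend to fragment and bulk silicon follows other rules.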